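A biophysicist would expect a bead on a spinning molecular motor to trace a circle. Many real rotors produce only smudges, though, and keeping just the circles can favor slow motors. The resulting speeds still fit ordinary kinetic curves, so nothing looks wrong.

Someone annotating plant genes might equally expect nothing useful beneath a category marked as absent from plants. Yet deleting "epidermis development" with its subcategories removes real root biology. Each filter demands something that one class of true cases lacks.

**Exercise**

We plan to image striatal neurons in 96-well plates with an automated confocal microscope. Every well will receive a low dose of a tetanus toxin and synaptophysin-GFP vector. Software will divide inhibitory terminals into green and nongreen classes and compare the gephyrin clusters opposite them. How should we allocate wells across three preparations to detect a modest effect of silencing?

**Solution**

Allocation depends on the yes-or-no classifier, whose mistakes will fall mainly on weak positives. Terminals with a trace of toxin are the smudged rotors or the deleted root terms. Here, however, the rejects form the baseline. Any that are silent pull the difference toward zero, and adding wells merely reproduces that bias.

Many terminals can lose the release protein VAMP2 without detectable GFP, so no software threshold guarantees active neighbors. The extent in striatal cultures needs checking, so reserve wells for bassoon and uncleaved-VAMP2 staining. Within each preparation, give half the wells the toxin vector and half a reporter-only vector, on the same day and equally sparsely. Compare green terminals only, with well as the unit and preparation as a block.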